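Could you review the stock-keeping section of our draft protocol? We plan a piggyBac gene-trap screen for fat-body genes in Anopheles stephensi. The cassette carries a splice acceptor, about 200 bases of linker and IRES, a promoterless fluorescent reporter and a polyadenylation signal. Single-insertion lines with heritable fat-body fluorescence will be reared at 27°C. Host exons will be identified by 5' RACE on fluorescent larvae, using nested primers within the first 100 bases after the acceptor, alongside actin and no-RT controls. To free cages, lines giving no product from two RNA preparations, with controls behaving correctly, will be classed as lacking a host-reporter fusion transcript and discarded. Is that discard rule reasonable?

The rule treats a failed RACE as evidence that no fusion transcript exists, so it matters what else could cause that failure. Degraded RNA or failed reverse transcription should show in the actin control, and two preparations make a handling accident unlikely. Sampling the wrong stage is also a small concern, since you're using larvae that fluoresce.

However, fluorescence and RACE depend on different parts of the cassette. Fluorescence requires the reporter coding sequence, whereas your RACE requires the first 100 bases after the acceptor to survive in the mature RNA. If a host exon splices to a cryptic acceptor farther along the linker or IRES, or just ahead of the reporter, your primer sites are removed with the intron. The resulting transcript could still make fluorescent protein, either as an in-frame fusion or from the reporter's own start codon. Actin would amplify, the no-RT control would be clean, and both preparations would be negative for the same reason.

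I can't tell whether your cassette contains such an acceptor, but the screen could enrich for its use. IRES activity depends strongly on the host, and if yours is weak in mosquito fat body, transcripts that skip it may give some of the brightest lines. A promoterless reporter that glows heritably in one tissue is being transcribed from somewhere, and a trapped host gene remains a leading explanation.

As written, the rule risks irreversibly discarding real traps, so I would change it. Keep the negative lines until you have repeated 5' RACE with both nested primers, and any gene-specific RT primer, inside the reporter coding sequence, then decide from the sequenced products. Using those primers from the outset would avoid tying up extra cages.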